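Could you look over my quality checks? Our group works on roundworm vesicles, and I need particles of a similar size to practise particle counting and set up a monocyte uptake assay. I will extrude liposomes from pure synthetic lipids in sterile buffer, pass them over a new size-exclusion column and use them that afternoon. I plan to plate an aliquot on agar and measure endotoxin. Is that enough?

Plating and an endotoxin assay are the standard pair of checks, and their weakness is that both miss mycoplasma. That matters when vesicles come from a living culture, such as your group's roundworms. Mycoplasma can persist in the medium without clouding it and then enter the same fractions as the vesicles. For those preparations, each day's spent medium needs a dedicated mycoplasma test, and positive harvests are withheld.

Your particles, however, are made from pure lipids in sterile buffer and used the same day. There are no worms, cells or serum in the preparation to introduce mycoplasma or support their growth, and the column has never held culture medium. You have no reason to add antibiotics or another assay to this workflow.

Use clean extruder parts and endotoxin-free consumables, and work aseptically. Take the samples for plating and endotoxin from the finished liposomes, so that they reflect all the handling. Run a buffer blank in both the particle count and the uptake assay. Go ahead with the two checks you planned.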